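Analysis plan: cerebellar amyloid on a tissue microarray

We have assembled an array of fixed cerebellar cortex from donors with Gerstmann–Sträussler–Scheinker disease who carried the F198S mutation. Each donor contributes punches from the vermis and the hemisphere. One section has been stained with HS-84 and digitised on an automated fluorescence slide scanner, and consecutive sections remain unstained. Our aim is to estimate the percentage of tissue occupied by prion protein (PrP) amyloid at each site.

The natural first step would be to threshold the HS-84 scan and total the bright pixels in each punch. We will not use that as the endpoint. In F198S cerebellum, HS-84 and the related oligothiophene pFTAA can leave true PrP amyloid cores dark while lighting a surrounding rim, probably amyloid-β (Aβ). The scanner could therefore miss virtually all core area and return a total that is too high or too low, depending on Aβ load. An absence of tau or freestanding Aβ plaques offers no protection.

1. We will stain consecutive array sections with thioflavin S, HS-84, a mid-region PrP antibody and an Aβ antibody. Terminal PrP antibodies miss the cores. Dye sections will receive no formic acid.
2. Each run will include tissue known to label with HS-84, so that a staining failure is recognisable.
3. With the HS-84 image hidden, a reader will mark plaque cores that are positive for both thioflavin S and PrP.
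4. The reader will then score HS-84 and Aβ in cores and rims separately, for every donor and both sites. Fluorescent rims will be examined by Aβ double labelling.
5. Thioflavin S will supply the measurement masks. Because it also binds Aβ and can fuse rim with core, we will check the masks against both immunostains and remove Aβ rims. HS-84 will qualify as an alternative only where it reproduces the confirmed cores.
6. The endpoint will be 100 × confirmed core area / sampled tissue area, calculated per donor and site. Total PrP-immunopositive area, which includes diffuse nonamyloid deposits, will be reported separately.

The evidence for this dye behaviour is qualitative and comes from very little material, and the Aβ assignment rests on matching staining patterns. Step 4 will establish whether it holds in our donors. No deposit will be classed as nonamyloid simply for lacking HS-84 fluorescence.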